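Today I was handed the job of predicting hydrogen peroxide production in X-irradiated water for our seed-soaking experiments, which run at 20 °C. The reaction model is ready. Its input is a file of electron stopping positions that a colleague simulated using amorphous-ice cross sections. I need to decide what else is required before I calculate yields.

Ice elastic cross sections scatter too weakly to describe liquid water, even when rightly read as isotropic momentum-transfer values. My electrons therefore probably stop too far out, particularly those starting below 20 eV, distorting their competition for the hydroxyl radicals that form peroxide. A correction factor would only repair part of the spectrum.

I'll rerun transport with liquid-microjet elastic mean free paths, sampling each turn from the corresponding (dσ/dΩ)sin θ. Because laboratories disagree, I'll trust the yields only after checking photoinjection distances (below 2.5 eV) and radiolysis separations (7–8 nm root-mean-square at 8–14 eV).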